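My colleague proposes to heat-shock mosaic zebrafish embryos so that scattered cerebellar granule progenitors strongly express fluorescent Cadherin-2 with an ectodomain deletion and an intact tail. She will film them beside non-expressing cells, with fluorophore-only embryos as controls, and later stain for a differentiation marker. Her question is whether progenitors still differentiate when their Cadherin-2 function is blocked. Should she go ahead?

Yes. This construct is a dominant negative, and cells expressing it strongly stay polarized but fail to enter migrating chains. That spoils an experiment meant to watch cadherin during normal migration, for which one would remove EC2–EC4 and replace the tail with a fluorescent protein.

Her question requires blocking Cadherin-2, so interference is the intended treatment. The doubly deleted reporter lets cells migrate and would not provide it. Her neighboring cells and fluorophore-only embryos give suitable comparisons. She should keep the tail-bearing construct and proceed as planned.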